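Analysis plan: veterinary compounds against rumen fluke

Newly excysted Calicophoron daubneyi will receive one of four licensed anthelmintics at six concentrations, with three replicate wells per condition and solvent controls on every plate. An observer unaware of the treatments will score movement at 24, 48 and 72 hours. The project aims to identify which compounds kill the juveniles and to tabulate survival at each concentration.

Survival will come from an independent viability test, because movement scores cannot separate paralysis from death. Juvenile liver flukes can remain alive through days of complete immobility, far above the motility IC50. Evidence from that species is limited and gives no conversion factor for rumen fluke.

Movement will be expressed relative to solvent controls at the same time point, and fitted values will be labelled "motility IC50".

Immediately after the last score, the same juveniles will be washed three times in phosphate-buffered saline at 37°C. They will be stained with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C in the dark. We will first validate this protocol for the species by confirming that healthy juveniles stain green and heat-killed juveniles stain red.

Viability will equal 100 × green-only juveniles / juveniles examined, with red-only and ambiguous counts listed for each well. Motionless green individuals will be reported as immobilised but viable. Only confirmed death will justify the word "flukicidal", and wells without valid staining will have survival entered as "not determined".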